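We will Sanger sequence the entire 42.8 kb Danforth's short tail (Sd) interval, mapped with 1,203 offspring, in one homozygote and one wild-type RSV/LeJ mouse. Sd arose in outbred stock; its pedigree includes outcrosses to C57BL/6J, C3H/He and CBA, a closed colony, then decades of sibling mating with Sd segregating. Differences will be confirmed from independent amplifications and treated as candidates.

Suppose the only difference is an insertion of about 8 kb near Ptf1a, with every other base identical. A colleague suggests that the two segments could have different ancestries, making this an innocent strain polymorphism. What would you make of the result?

The colleague's concern is reasonable from the pedigree. Sibling mating with Sd segregating keeps the region around the mutation heterozygous, so the mutant segment could descend from the original outbred stock while its wild-type partner comes from C57BL/6J, C3H/He or CBA. Decades of inbreeding would not guarantee a matched control at this locus.

The sequence itself tests how much that matters. Distinct ancestral haplotypes in laboratory mice differ at very roughly one base in a few hundred, which would give around a hundred or more differences across 42.8 kb, along with changes in simple repeats. Here there are none apart from the insertion. The segments are therefore very closely related, even if they arrived through different strains sharing a haplotype. More decisively, the mapping places the causal mutation within this interval. If the insertion were innocent, another difference would have to be present to cause Sd. Different ancestry could add innocent candidates, but it could not remove the real one.

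The remaining risk is that the real mutation was missed or lies outside the interval. Complete coverage of a homozygote leaves little room for a missed variant, and independent amplification deals with polymerase artefacts. A misplaced boundary would require an error in the critical recombinants among the 1,203 offspring, together with the coincidence of a large, harmless insertion in an otherwise identical segment. That is unlikely.

The insertion should be read as almost certainly the Sd mutation, and the ancestry objection does not hold up against this result. Its size suggests a retrotransposon, plausibly disturbing regulation of Ptf1a, although proximity alone does not identify the affected gene. Junction PCR should show it in Sd carriers and absent from the outcross strains, and embryonic expression studies can then address how it acts.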